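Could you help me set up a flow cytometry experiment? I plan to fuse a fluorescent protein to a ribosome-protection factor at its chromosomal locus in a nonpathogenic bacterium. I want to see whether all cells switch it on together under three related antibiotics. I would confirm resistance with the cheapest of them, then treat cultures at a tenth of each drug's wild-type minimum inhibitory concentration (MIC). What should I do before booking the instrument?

Extend the resistance check to all three antibiotics. Even a small C-terminal His6 tag on Bacillus subtilis VmlR costs about eightfold in retapamulin resistance while sparing resistance to its relative tiamulin. Your fusion might be similarly selective, which would put your intended mild dose close to its MIC.

1. Set up replicated twofold dilutions of each drug with the parent, fusion and knockout together, bracketing all their endpoints.
2. Calculate parent MIC/fusion MIC for the resistance lost, and fusion MIC/knockout MIC for the protection left.
3. Wherever the fusion falls between the controls, measure transcript induction in it and the parent at a few subinhibitory doses. Bright cells that outgrow the knockout do not establish a native response.
4. Choose exposures by following growth and fluorescence in the fusion strain, one drug at a time. Use that strain as the control for any mutants derived from it.

Try another construct if protection is nearly gone or induction differs. If resistance matches throughout, or clear protection comes with matching induction, take this one forward to a cytometer pilot.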